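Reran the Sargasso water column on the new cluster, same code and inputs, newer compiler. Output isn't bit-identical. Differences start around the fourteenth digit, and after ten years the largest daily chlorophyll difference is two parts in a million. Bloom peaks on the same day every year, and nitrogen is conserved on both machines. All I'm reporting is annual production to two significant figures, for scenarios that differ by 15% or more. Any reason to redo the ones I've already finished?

No, keep the runs you've finished. Differences starting around the fourteenth digit are what you'd expect when a new compiler reorders double-precision arithmetic or uses a different maths library. After ten years, your largest discrepancy is still 75,000 times smaller than a 15% scenario difference, and both bloom timing and nitrogen conservation hold.

Run the remaining scenarios on the new cluster and analyse them together with the old ones. Just record the compiler version and flags for each, and save this pair of runs as a benchmark for the next upgrade.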